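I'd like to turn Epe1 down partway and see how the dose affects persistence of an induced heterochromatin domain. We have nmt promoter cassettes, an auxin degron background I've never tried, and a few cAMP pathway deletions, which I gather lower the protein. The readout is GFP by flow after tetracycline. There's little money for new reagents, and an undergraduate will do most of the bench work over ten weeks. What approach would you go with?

I'd put nmt81 and nmt41 at the endogenous epe1 locus, ideally in a tagged strain. Each with and without 15 µM thiamine gives up to four doses, alongside wild type and epe1Δ. Check levels by western, since induced promoters may overshoot native Epe1.

Allow four weeks for construction, one for westerns and five for flow. Pregrow in EMM for two days with or without thiamine (YES already contains it), then measure three isolates at 0, 24, 48 and 72 hours after tetracycline. Use fresh isolates, because low-Epe1 strains adapt epigenetically.

The degron is better for removing Epe1 just at release, but troubleshooting could eat the project. The cAMP deletions are a poor fallback. They change growth and metabolism, which confounds dose, and git3Δ can weaken reporter silencing before tetracycline, mimicking poor persistence. Consider them only if their no-drug GFP distributions match wild type.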